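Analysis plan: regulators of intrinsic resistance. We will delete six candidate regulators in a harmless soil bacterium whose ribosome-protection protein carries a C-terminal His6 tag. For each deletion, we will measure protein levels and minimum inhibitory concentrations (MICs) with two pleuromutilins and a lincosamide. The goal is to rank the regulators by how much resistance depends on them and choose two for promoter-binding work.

Scoring against wild type would credit regulators with resistance lost through tagging. On Bacillus subtilis VmlR, this tag spares one pleuromutilin's MIC but cuts another's about eightfold. We will therefore first measure parent, tagged and resistance-gene knockout MICs on all three drugs.

Wherever the tagged strain is intermediate, we will compare its transcript induction with the parent's at subinhibitory doses, since residual protection cannot establish normal regulation. Disagreement or near-knockout resistance will prompt a redesign attempt. Otherwise, we will try keeping it, choosing doses in that strain and ranking every deletion against it.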